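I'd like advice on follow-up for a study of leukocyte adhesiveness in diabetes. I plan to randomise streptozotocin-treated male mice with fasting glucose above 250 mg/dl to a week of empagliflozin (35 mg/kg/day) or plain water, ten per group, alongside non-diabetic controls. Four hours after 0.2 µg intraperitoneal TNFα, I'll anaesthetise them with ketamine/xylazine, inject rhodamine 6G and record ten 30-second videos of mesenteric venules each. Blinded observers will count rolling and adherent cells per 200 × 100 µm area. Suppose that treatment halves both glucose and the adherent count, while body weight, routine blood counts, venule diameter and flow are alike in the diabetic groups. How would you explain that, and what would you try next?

A count on the vessel wall depends on both how many cells arrive and how readily they stick, so I would first consider supply. Diabetes can raise neutrophil and monocyte numbers, and lowering glucose can reverse that. But supply alone would need to fall by roughly half to explain your result, and your blood counts, diameters and flow are alike. Because lymphocytes make up roughly three quarters of mouse leukocytes, a total count could hide a neutrophil change, so look at the differential, ideally after TNFα. With matching routine counts, a hidden twofold difference is not the likeliest explanation.

Ketamine/xylazine also raises glucose within minutes and could narrow the gap between groups during imaging. However, five minutes of recording plus preparation is short beside a week of treatment and four hours of TNFα-driven adhesion molecule expression. Both groups receive it, so it is unlikely to create the difference. Just measure glucose before anaesthesia.

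I would read the result as a real reduction in leukocyte–endothelial adhesiveness, most plausibly because less hyperglycaemia means less oxidative and inflammatory priming of the endothelium, the leukocytes or both. Your rolling counts will help locate the step. Unchanged rolling with fewer adherent cells points towards chemokine-triggered integrin activation or ICAM-1 and VCAM-1, while a parallel fall in rolling suggests selectin-mediated capture.

Next, I would measure those endothelial molecules and neutrophil and monocyte CD11b. Then transfer differently labelled leukocytes from treated and untreated donors together into recipients from each group. An effect that follows the donor lies in the leukocytes, whereas one that follows the recipient implicates the vessel environment. Finally, add an insulin arm matched for glucose, and non-diabetic mice given empagliflozin, to help separate glucose lowering from the drug's other actions.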